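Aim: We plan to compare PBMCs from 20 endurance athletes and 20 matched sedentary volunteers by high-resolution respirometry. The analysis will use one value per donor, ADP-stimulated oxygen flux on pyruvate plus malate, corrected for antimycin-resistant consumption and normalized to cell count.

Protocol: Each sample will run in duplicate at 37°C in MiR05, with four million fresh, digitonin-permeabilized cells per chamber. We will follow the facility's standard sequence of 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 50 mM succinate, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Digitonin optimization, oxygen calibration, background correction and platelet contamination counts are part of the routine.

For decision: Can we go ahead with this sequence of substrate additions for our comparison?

Our one value per donor comes from the plateau after ADP, when pyruvate and malate are the only added substrates. Everything from cytochrome c onward happens after that reading, so the later steps could affect our comparison only through the antimycin correction at the end.

That settles most of what might look questionable. Succinate at 50 mM is a high concentration, and octanoylcarnitine added on top of the other substrates cannot give a clean measure of fatty acid oxidation, but we are analyzing neither state. Overshooting with CCCP would depress the uncoupled rates without changing a flux already recorded. Glutamate also arrives too late to contribute to our endpoint.

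The length of the run could matter if the chambers ran short of oxygen before antimycin. Four million PBMCs consume oxygen slowly, however, so we expect an ample reserve in standard chambers. Residual consumption will be read at somewhat lower oxygen and with more substrates present than at the ADP plateau, but our background correction handles the instrument's oxygen dependence. Any remaining mismatch should be small and similar in both groups.

The early steps suit the measurement. Pyruvate with malate supplies NADH to complex I, and 2.5 mM ADP should be at or near saturation in permeabilized cells, where diffusion distances are short. Incomplete permeabilization would limit ADP access, and excess digitonin could damage the outer mitochondrial membrane, but we optimize the dose, and the cytochrome c step reveals such damage immediately after the reading. Platelets could add respiration without adding to the PBMC count, and their carryover might differ between athletes and sedentary volunteers, but our routine counts will already show whether it does.

We are confident that the sequence measures the flux we intend to compare, and we can go ahead with it as written.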